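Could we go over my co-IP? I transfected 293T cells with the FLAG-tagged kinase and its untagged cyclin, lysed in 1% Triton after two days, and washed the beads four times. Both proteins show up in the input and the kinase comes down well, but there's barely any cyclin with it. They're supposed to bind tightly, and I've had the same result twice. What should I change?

My first bet is that the complex is coming apart during lysis or washing, as some kinase and cyclin pairs tolerate 1% Triton poorly. Try 50 mM Tris pH 7.5, 150 mM NaCl, 0.2% NP-40 and 10% glycerol, with protease and phosphatase inhibitors, since activation loop phosphorylation stabilizes some pairs. Use fresh lysate, bind for two hours at 4 °C, and do three quick, cold washes.

The next possibility is that most of your kinase has no cyclin on it, because it's in excess or endogenous CDKs are competing. Try one part kinase plasmid to three parts cyclin and harvest at 24 hours. Include untransfected lysate to check that your input band isn't just endogenous cyclin.

To tell these apart, run the old and gentle buffers side by side and blot the unbound fraction, first wash and beads, including a control without FLAG kinase. Rescue by the gentle buffer points to dissociation. If the cyclin stays unbound in both, suspect the ratio or assembly.

In that case, move FLAG to the other end or pull down through the cyclin. Some pairs also need a third partner, such as p21 or p27 for CDK4 and cyclin D, or MAT1 for CDK7. For a fragile complex, crosslink the cells with 1 mM DSP for 30 minutes and quench with Tris before lysis.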